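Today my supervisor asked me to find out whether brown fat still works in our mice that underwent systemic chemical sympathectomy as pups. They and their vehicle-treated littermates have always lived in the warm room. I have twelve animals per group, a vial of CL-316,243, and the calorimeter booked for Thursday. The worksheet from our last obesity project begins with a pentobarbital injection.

I should drop the pentobarbital. These mice probably cannot offset its depression of the heart and lungs, so normal fat could look badly defective. Instead, I'll record them awake at 33 °C, allow 90 minutes of acclimation, and measure handling with a saline injection. After a common settling interval, I'll give CL-316,243 at 1 mg/kg subcutaneously and subtract settled baseline from mean expenditure at roughly 40–180 minutes. The evidence behind my worry is slim, so I'll test any deficit by respirometry on freshly digested fat, where circulation cannot limit the answer.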